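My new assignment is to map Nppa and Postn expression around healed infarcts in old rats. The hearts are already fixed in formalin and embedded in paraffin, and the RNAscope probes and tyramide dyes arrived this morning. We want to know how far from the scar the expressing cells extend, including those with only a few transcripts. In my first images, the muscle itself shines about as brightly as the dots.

Those faint cells could turn falsely negative if I bleached before hybridization, probably through RNA damage. I will build the amplification trees first, since they survive adequately, and bleach between AMP3 and the first HRP step, while no dye is present. That means rinsing in PBS, then leaving the slides over a white lightbox for 30 minutes in freshly prepared PBS with 4.5% hydrogen peroxide and 24 mM sodium hydroxide. Thorough water and buffer washes precede detection. Heart is an extrapolation, so I will compare bleached and unbleached control counts beforehand.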